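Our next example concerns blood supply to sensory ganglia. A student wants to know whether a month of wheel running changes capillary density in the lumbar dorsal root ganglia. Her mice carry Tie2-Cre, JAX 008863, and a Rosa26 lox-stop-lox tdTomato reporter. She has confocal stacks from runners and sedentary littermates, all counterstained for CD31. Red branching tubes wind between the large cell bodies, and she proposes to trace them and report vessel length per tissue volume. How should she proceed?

Begin by asking which cells have ever made Cre, because excision is permanent. That question causes trouble with constitutive Cdh5-Cre, JAX 033055. Besides endothelium, that strain recombines nearly all lumbar dorsal root and nodose ganglion neurons, while sparing sympathetic stellate neurons. The likely explanation is brief promoter activity in the embryonic sensory lineage. In such a mouse, red neurons would inflate the vascular signal, and red axons could be traced as capillaries.

Now look at her driver. She has Tie2-Cre, which leaves dorsal root ganglion neurons unlabeled. It is the very line we would turn to if we needed to spare them. She can go ahead with the mice and images she has, using the ordinary procedure.

First, she codes the files so that she cannot tell which animals ran.

Second, she outlines the region containing neuronal cell bodies, using the same spinal levels and the same boundary rule throughout.

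Third, she segments the red channel with consistent settings and keeps the tubular structures that carry CD31. This is routine with Tie2-Cre, which also labels blood lineages, so scattered red macrophages should be left out.

Fourth, she reduces the tubes to centerlines and overlays a few of these on the original stacks to catch gaps or false branches.

Fifth, she adds up the centerline lengths and divides by the sampled volume, which is the outlined area in each optical slice multiplied by the slice spacing and summed through the stack.

Finally, she averages the stacks to obtain one value per mouse, uncodes the groups, and reports the difference with a confidence interval. The animal is her unit of replication. If the runners have more traced length per volume, she can read that as a denser vascular network, just as she intended.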